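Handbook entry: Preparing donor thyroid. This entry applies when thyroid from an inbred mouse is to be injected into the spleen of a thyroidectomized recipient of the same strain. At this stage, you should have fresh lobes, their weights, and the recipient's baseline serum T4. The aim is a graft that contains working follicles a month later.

1. Trim pieces to about 0.7 mm, because larger ones risk splenic bleeding.
2. Do not mince further to improve oxygenation. Blood supply returns in about two days, and 0.2 mm fragments tend to vanish, probably from cutting damage.
3. Inject through a 20G needle. Soft tissue deforms to pass its roughly 0.6 mm bore.
4. If pilot mice bleed, use 0.5 mm pieces and a 23G needle, since that size also survives.
5. Check pilot grafts for intact follicles at four weeks, because evidence is limited and results differ between labs.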